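# Matching Capture Hi-C loops between replicates

When you compare chromatin loops called separately in replicates, expect many to miss the exact fragment pair, even with good libraries. In mouse and human promoter Capture Hi-C, peaks often recur on adjacent or nearby fragments. Exact intersection discards these calls and understates reproducibility.

Exact agreement depends on the caller: under 10% for ChiCMaxima, about 20% for CHiCAGO and about 50% for GOTHiC. Higher agreement need not mean better loops: GOTHiC's calls can agree most yet overlap active chromatin least. Results differ between labs, so check your own replicates.

## Why it happens

Sparse sampling of ligation products probably lowers exact agreement, and many nearby calls are probably the same loop placed on different fragments. However, widening the matching window can also add chance matches.

## What to do and how to check

1. For each call, measure the distance to the nearest call for the same bait in the other replicate.
2. Calculate agreement for identical fragments, within 2.5 kb and within 20 kb (about five HindIII fragments), ideally with two callers. ChiCMaxima's zero distance includes adjacent fragments, so use fragment IDs for exact matching.
3. Repeat with one replicate's calls shuffled, preserving calls per bait and the distribution of distances from baits. Among calls without an exact match, compare the share that gains a partner. A much higher share in the real data means tolerance recovers more than chance. A similar share means the added matches cannot be distinguished from chance.
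4. Keep calls supported within your tolerance in every replicate. Start at 20 kb and narrow it using these checks. Report both exact and tolerant agreement.

With ChiCMaxima, a 20 kb tolerance raises both agreement and enrichment for regulatory marks, an indirect sign of accuracy. Recovery is partial: half or more of its calls can remain unmatched between two replicates, and its agreement stays below that of the other callers.

## How far it reaches

Tolerance raises agreement across several callers and with both HindIII and MboI libraries. Don't assume that the benefit carries over to tiled captures or to trans, bait-to-bait or ultra-long-range contacts, for which ChiCMaxima itself is poorly suited.

## When exact matching is still right

Exact intersection is adequate for a short list when missed loops do not matter. You also need fragment-level evidence to distinguish enhancers a few kilobases apart, because a 20 kb match cannot separate them.

## The decision

If nearby matching clearly beats the shuffled control, use the smallest tolerance that captures most of the gain. Otherwise, keep exact matching.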